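Dear colleague,

Blisters can rise on a living HeLa cell stained with SiR-actin, probably because the dye grips and stabilises the filaments that shape it. The cell may still divide on time, so someone measuring its outline could trust a distorted shape.

Bacteria offer a similar trap. To watch a radioactive metal leave them, one adds plenty of the ordinary metal, but too much can slow the label's departure, possibly by inhibiting the cells. Both procedures disturb what they were meant to reveal, which brings me to your project.

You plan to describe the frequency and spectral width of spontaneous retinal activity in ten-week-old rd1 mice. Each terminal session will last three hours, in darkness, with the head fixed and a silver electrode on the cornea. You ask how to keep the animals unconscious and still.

Whatever you choose will bathe the neurons you are measuring, and a substance can reset a process while the preparation looks perfectly healthy. Your equivalent of the dye is the anaesthetic. Long-lasting urethane will tempt you, but it slows this rhythm to 7-8 Hz and shrinks the peak's width to about 1 Hz. Nobody knows why, and you would report a slower, more regular oscillator than you should.

Dilution may rescue the bacterial assay, but you cannot skimp on anaesthesia. Use ketamine at 87.5 mg/kg with xylazine at 10 mg/kg, intraperitoneally. This lasts about an hour, so give 10% ketamine supplements sooner and keep checking depth. Let the mice breathe spontaneously, and avoid diazepam, which nearly abolishes the rhythm. On the modest evidence available, you should find a peak about 5 Hz wide at 10-15 Hz, matching the frequency in isolated retina.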